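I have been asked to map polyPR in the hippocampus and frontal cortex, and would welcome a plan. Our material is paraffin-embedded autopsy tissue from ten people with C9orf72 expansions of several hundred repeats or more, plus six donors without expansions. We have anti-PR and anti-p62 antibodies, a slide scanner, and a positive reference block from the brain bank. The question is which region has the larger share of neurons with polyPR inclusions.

Standard immunohistochemistry will answer this. Blank sections despite real expression are a concern in knock-in mice making long polyPR from an endogenous promoter, where RNA and denatured extracts are needed to show that the protein is made. Although your donors also have long repeats, you are counting inclusions in patient tissue, and those can be stained.

First, optimize antigen retrieval and anti-PR dilution on the reference block. Include that block, a donor without an expansion, and a slide without primary antibody in every run. Counterstain with hematoxylin, and stain adjacent sections for p62 to see the overall inclusion pathology.

Next, scan the slides, outline the regions, and have someone blind to genotype count neurons with and without PR-positive inclusions. Sample generously, because polyPR inclusions are rare and a few fields can easily miss them. Expect far more p62-positive inclusions, since these also contain other repeat proteins.

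Finally, divide positive neurons by total neurons for each region and compare regions within donors. Report low counts as a low inclusion burden.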